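Mapping chromosome contacts in fixed tissue requires an enzyme to cut DNA throughout a section. The enzyme MboI manages this at about 10 µm thickness but does poorly in thicker slices, possibly because it moves slowly through crosslinked material.

Imaging calcium in a living kidney requires dye inside the cells. Dye placed under the organ's outer capsule fills some tubules but scarcely enters collecting ducts, probably for lack of access, so they appear silent. In each case, supplying a reagent does not ensure its arrival.

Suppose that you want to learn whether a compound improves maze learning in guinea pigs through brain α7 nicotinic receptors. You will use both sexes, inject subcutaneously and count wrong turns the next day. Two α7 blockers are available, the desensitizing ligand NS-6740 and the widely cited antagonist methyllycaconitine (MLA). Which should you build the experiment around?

Notice that the target lies in a protected compartment. Anything that enters it poorly will make that target seem less responsive than it is.

| Part | Section | Kidney | Guinea pig |
|---|---|---|---|
| Agent | Enzyme | Dye | Blocker |
| Suspected obstacle | Fixed tissue | Surrounding tissue | Blood-brain barrier |
| False reading | DNA resists cutting | Ducts don't respond | α7 isn't needed |

The comparison cannot tell you which drug gets in, which has to be measured. In mice given 10 mg/kg, MLA may occupy only about 16% of brain α7 receptors, against about 98% for NS-6740. A negative MLA result alone therefore excludes nothing.

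Start with NS-6740, but treat its advantage as provisional, because findings with MLA are mixed and your species differs. Measure forebrain radioligand binding in about four animals per dose, with the maze experiment's route and timing. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Choose a dose near saturation, and confirm that it leaves learning and exploration unchanged when given alone.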